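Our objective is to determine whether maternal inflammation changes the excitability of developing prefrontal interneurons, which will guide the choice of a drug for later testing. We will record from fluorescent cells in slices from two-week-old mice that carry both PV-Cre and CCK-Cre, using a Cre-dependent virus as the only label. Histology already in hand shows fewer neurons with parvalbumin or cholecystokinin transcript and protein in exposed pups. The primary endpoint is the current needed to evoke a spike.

Neurons that recently lost a marker can still hold Cre driven by its gene. Restricting recordings to marker-positive cells could therefore exclude those most changed. Because the duration of retention is unknown, we will first co-stain Cre and both markers in each group at the injection age. Access will be accepted if exposure raises the fraction of Cre-positive cells lacking both markers while Cre counts stay stable; otherwise we will test earlier ages. We will then promptly deliver a fast herpes simplex vector and analyze all recorded fluorescent neurons, whatever their marker status.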